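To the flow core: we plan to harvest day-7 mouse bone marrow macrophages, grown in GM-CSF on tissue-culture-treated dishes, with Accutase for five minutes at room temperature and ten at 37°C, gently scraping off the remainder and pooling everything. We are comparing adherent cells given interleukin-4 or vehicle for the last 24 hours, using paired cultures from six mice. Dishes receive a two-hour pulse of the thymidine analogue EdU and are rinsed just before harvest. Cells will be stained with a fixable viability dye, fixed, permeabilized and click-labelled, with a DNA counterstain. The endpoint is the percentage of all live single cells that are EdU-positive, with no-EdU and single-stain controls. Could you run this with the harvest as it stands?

The EdU signal has to pass from the dish into the live single-cell gate, so the harvest matters if it removes label or selects cells differently between treatments. Once incorporated, EdU is covalently part of DNA and cannot be released by Accutase or rinsing. Fifteen minutes of harvesting is too short for appreciable division, and any cleavage of surface proteins is irrelevant because no surface marker is being read.

The first opportunity for cell loss is the rinse. GM-CSF cultures contain floating and loosely attached cells, and interleukin-4 could shift their proportion, but the comparison is explicitly between adherent cells. Rounded mitotic cells may also wash away. However, a cell labelled in S phase must cross G2 before rounding up, which takes most or all of a two-hour pulse, so few labelled cells should leave this way.

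Detachment is the next concern, since macrophages grip treated plastic tightly and interleukin-4 may alter that grip. Collecting only what Accutase releases could therefore bias the sample, but scraping and pooling recovers the resistant cells too. Scraping will damage some, which then drop out of the live gate. To distort the percentage, that loss must be related to EdU status, and it must be large to matter. If 10% of cells were positive and one arm lost an extra tenth of its cells, all of them negative, the reading would rise only to about 11%. Gentle scraping after enzymatic loosening gives little reason to expect so selective a loss, and the viability dye will show any marked imbalance in damage.

Finally, interleukin-4 can promote fusion and change autofluorescence. Fused cells fall outside an endpoint defined on single cells, while the DNA counterstain helps distinguish aggregates from cycling cells. Click labelling is bright relative to autofluorescence, and the no-EdU controls establish the background. Pairing the cultures accounts for baseline differences between mice.

None of these routes is likely to change the comparison as defined. The experiment can run with the harvest as it stands.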